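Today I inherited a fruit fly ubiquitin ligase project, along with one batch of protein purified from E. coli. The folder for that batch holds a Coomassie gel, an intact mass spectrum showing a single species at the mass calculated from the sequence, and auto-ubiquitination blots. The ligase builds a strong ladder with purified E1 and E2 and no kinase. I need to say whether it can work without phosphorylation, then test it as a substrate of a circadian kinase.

The intact mass matches the sequence, with no peaks at added multiples of 80 Da. Protein from E. coli can sometimes bring along Ser/Thr phosphate that fills sites and supports activity, and then I would need to strip and restore it. This batch is unmodified, so phosphatase pretreatment would add nothing. I will report that the ligase does not need phosphorylation for auto-ubiquitination in this assay. Next I will incubate it directly with ATP and active or kinase-dead kinase, and compare the phospho-signals after correcting for loading.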